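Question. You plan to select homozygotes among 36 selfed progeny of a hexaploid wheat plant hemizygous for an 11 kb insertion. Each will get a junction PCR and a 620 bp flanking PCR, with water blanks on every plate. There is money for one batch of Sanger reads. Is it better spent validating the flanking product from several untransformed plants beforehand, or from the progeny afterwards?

Model answer. Reagent contamination is the obvious concern, but the blanks already monitor it.

The weaker point is that one measurement, length, must identify a molecule that has close relatives. Anything sharing that measurement gets the expected name. In beer from infected malt, for example, an infection marker has the same mass as a familiar plant compound, and it takes retention time or a diagnostic fragment to separate them.

Here the relatives are homeologs in the other subgenomes. In untransformed plants, the perfectly matched target can outcompete them and yield a clean read. In homozygotes, both target copies are too long to amplify, so a homeolog may supply the 620 bp band. The very plants wanted would be discarded as hemizygotes.

Spend the money on the progeny. Sequence the flanking product from those with both bands, and compare it with all three subgenomes. Target sequence supports hemizygosity, whereas consistent homeolog bases indicate a probable homozygote. If every read is on target and there is no homozygote among twelve or more carriers, an outcome with under 1% probability, suspect an abnormal insertion and choose another.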